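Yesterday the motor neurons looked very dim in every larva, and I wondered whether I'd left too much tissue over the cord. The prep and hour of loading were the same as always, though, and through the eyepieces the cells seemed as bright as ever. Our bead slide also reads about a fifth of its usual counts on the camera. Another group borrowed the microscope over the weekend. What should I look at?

Check the camera's light path and settings. Dim beads with a normal eyepiece view clear your prep.

- Look at the port selector first. Sending 20% to the camera instead of 100% would explain a fivefold drop exactly.
- Compare exposure, binning, gain and bit depth with an old file's metadata. Going from 2×2 binning to none can cut counts fourfold.
- Look for an extra filter, polarizer, image splitter or magnifier ahead of the camera.

Reimage the beads after each change, and leave the illumination at its usual level. If counts stay low, ask the other group what they moved, then have the camera checked. Once it's fixed, save a settings preset and photograph the lever positions.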